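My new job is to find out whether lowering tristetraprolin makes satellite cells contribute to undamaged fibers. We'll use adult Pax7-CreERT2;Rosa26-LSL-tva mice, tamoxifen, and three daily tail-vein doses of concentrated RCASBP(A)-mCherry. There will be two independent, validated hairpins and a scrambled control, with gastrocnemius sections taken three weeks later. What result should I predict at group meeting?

People will ask about off-target effects, but requiring the two hairpins to agree largely covers that.

What gives me pause is that delivery works best in a state my target cells are seldom in. It's easy to round "works poorly" down to "never works". Yet a low rate, over repeated exposures, can be enough when each success is marked and counted separately.

RCAS favors dividing cells, and mine will mostly be resting. If I predict no infection, we'll either drop the project or add an injury, which would drive fusion in every group and bury the hairpins' effect. Avian retroviruses are less tied to mitosis than murine leukemia virus, and that may be what leaves an opening.

My prediction is that repeated dosing can transduce a scorable number of satellite cells in untouched muscle. Control red single cells should be over 95% Pax7+ and under 5% MyoD+, alongside a few red fibers. Knockdown should raise both the MyoD+ fraction and the ratio of red fibers to red single cells across whole sections, even if total Pax7 counts stay flat.

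I'll add that success elsewhere has been uneven, and ask for a pilot, dosed from three days after tamoxifen. It needs a count of the Pax7+ cells that turn red, mice without TVA for background, and EdU during dosing. I'll also examine some mice at 72 hours, when fibers should still be unlabeled if later labeling comes from fusion.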